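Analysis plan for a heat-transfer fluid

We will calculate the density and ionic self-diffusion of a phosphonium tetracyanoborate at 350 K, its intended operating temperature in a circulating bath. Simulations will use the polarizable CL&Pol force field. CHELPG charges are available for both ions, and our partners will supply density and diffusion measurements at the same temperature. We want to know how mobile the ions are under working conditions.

We will run otherwise identical simulations with CHELPG and with atomic dipole moment corrected Hirshfeld (ADCH) anion charges, scaling only cation–anion Lennard-Jones well depths. For these liquids at 298 K, that ADCH setup reproduces experiment, whereas CHELPG anions tend to aggregate and both ions move several times too slowly, even with the cations correctly ranked.

Because the effect is uncertain at 350 K, we will look for a severalfold difference in diffusion as the sign that the choice matters. Our partners' density and diffusion values will then select the production charges.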